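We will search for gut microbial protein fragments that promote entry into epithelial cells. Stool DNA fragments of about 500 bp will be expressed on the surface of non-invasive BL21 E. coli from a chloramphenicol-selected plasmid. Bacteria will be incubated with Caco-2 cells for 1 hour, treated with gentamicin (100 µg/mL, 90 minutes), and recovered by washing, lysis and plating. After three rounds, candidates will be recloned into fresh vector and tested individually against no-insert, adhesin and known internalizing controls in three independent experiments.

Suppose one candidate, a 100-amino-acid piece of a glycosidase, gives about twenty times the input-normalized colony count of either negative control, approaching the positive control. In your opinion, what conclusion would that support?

Let's start with what earns a colony: a bacterium has to survive gentamicin, stay through the washes and grow after lysis. Entry would explain that, so we should ask whether any reagent offers another route.

Gentamicin kills outside bacteria, but over three rounds it also selects for tolerance. Recloning and retesting leave behind host mutations and vector changes, although the fragment itself could still cause clumping or envelope stress. Chloramphenicol can also antagonize gentamicin by stalling translation, but all our strains carry the same resistance. We would therefore need an insert-specific effect giving twentyfold more survivors after 90 minutes at tens of times the inhibitory concentration. That is possible, but small clumps and modest stress are unlikely to achieve it.

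Next we take the washes and surfaces. A glycosidase piece might bind cell glycans or plastic, leaving more bacteria in the well. Those bacteria remain exposed to gentamicin, however, and our adhesin control shows that attachment alone yields little. Could it instead digest the cell coat and open sheltered spaces? At 100 residues, it is very unlikely to contain a working catalytic domain.

Finally, lysis exposes the bacteria to detergent or osmotic shock, and display proteins could alter their sensitivity. To explain the result, lysis would have to kill about 95 percent of both negative controls while sparing the candidate. E. coli tolerates ordinary brief lysis far better than that.

We can reasonably conclude that this fragment, displayed on BL21, promotes entry into Caco-2 cells. Inside/outside staining would confirm the location, and a cell-free gentamicin killing test would address the remaining possibility of tolerance. The result does not identify a receptor or show that the intact glycosidase does this in its native organism, where the segment may be buried or never reach the surface.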